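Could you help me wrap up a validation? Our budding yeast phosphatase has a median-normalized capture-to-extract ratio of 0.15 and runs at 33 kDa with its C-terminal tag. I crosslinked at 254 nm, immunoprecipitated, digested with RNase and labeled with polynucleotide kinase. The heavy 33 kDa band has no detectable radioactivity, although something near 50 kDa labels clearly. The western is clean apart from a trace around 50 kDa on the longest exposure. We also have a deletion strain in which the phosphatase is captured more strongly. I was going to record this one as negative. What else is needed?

The trace on your longest western exposure sits at the same height as the label. It could be a scarce form of the phosphatase that crosslinks well, which would explain weak capture overall. Judging only the 33 kDa band would miss it.

1. Run inputs and 1 M NaCl-washed immunoprecipitates from tagged cells with and without UV, alongside untagged cells and a known binder.

2. Image the uncut membrane, then probe it for the tag at several exposures. Match every radioactive band against every tag band. This overlay matters most. Both signals must be missing from untagged cells, and unmatched label may be a partner's.

3. Examine 50 kDa without UV. A nonradioactive tag band there shows that crosslinked RNA did not cause the shift, though not that the form existed in cells. If it appears only after UV, titrate RNase and consider an RNA adduct or crosslinked partner.

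4. Exclude cleavage after lysis. See whether labeled species grow as lysate stands, weaken with protease inhibitors or vanish with an N-terminal tag. Cleavage is less likely for your slow band, but is a leading suspect for anything below 33 kDa.

5. Divide each species' background-subtracted radioactivity by its own unsaturated tag signal. If the labeled form is a fraction f of recovered protein, using total protein understates its labeling by 1/f, or twentyfold at 5%. Take its cellular share from the input, since the pulldown may enrich it.

6. Repeat in your deletion strain, where the minor band and its label should rise together.

If these checks hold, report an RNA-binding subpopulation, without declaring the main form inactive, since its RNA might be inaccessible to the kinase. Precedent for this pattern is thin, and a gel cannot distinguish a modification, an isoform and an SDS-stable complex. Follow with denaturing repurification and mass spectrometry to identify the species and exclude a partner.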